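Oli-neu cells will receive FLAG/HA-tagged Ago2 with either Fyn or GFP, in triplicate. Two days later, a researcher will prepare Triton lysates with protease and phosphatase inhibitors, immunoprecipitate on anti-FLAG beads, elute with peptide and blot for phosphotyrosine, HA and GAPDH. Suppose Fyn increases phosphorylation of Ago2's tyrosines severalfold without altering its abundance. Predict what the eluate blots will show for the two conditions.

Over two days in the cell, a tagged Ago2 molecule repeatedly meets kinases and phosphatases. With extra Fyn, it spends severalfold more time carrying phosphotyrosine. Because Fyn is continuously expressed, there is no brief stimulus to fade during harvesting, and a quick cold wash should leave that balance largely intact.

At lysis, Ago2 encounters phosphatases that could strip it during the hours on beads. Erasing the difference would require extensive dephosphorylation, which is unlikely in cold lysate with the usual vanadate-containing inhibitors. Fyn could also keep acting on it, but dilution of ATP and the cold make this a minor contribution.

Ago2 is then held by its FLAG tag, regardless of its phosphorylation, washed and gently released by peptide with its phosphates still attached. Any phosphorylated Fyn travelling with it runs near 60 kDa, well clear of Ago2, while the antibody stays largely on the beads. Ago2 thus reaches the membrane in essentially its cellular state.

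The eluates should show a severalfold stronger phosphotyrosine band at about 100 kDa with Fyn than with GFP, where it will be faint or undetectable. HA bands at that position should be similar in both conditions, and GAPDH should be essentially absent from both eluates.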